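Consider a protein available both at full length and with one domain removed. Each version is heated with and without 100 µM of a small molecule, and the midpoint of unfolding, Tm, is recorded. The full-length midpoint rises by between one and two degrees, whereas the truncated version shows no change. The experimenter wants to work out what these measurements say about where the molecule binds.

A melting shift arises when an additive binds folded and unfolded protein unequally. At free concentration C, each independent site on the folded state adds stability proportional to ln(1 + C/Kd), and each site on the unfolded state subtracts a similar term. Tm reflects only the sum.

One pocket and many weak surface contacts can therefore give equal shifts. Both are reproducible, grow with dose, and vanish with the domain that carries them. Distinguishing them requires a nonspecific reference and a test of saturation.

1. Measure the reference. Melt every construct at about 7.5 µM with vehicle, compound, a known ligand, and the detergent CHAPS at 100 µM, well below its critical micelle concentration. Match buffer and DMSO. Because the sum can have either sign, detergent may raise or lower Tm. Support for this comparison is limited and results vary, so determine your own background.

2. Combine compound with saturating known ligand. Because that pocket is filled, an extra shift suggests contact elsewhere, specific or otherwise.

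3. Compute ΔTm = Tm(with additive) − Tm(matched reference), with replicate uncertainty. Matching compound and detergent patterns leave a site unestablished, although they do not prove a shared mechanism.

4. Test whether binding fills up, as a single site must. Collect surface plasmon resonance responses in twofold dilutions from about 200 µM, solubility permitting, and include the known ligand. Fit R = Rmax × C/(Kd + C). Response tracks mass, so one site limits Rmax to the immobilized protein response multiplied by the compound-to-protein molecular weight ratio. An implausible Rmax without a plateau indicates nonspecific or very weak binding.

5. Check stoichiometry by titration calorimetry after subtracting dilution heats. A sigmoid requires protein well above Kd, so featureless heats cannot exclude weak binding.

6. Assign the domain only when saturation, stoichiometry, and constructs agree. For detergent-like shifts without saturation, conclude that the interaction is domain-dependent, with no evidence of a specific site over the range examined.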